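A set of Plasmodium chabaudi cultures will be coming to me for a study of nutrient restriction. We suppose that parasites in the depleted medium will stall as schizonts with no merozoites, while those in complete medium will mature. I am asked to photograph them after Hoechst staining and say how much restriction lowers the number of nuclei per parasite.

First, I must make Giemsa smears from the same cultures. Arrested Plasmodium berghei pbsip2 knockouts can show far more Hoechst foci than Giemsa nuclei, enough to make a severe-looking defect seem mild, probably because segregated chromosome sets share nuclei. That is reason to check my starved parasites too.

I will score coded samples in identical bins and compare the media within each stain. Since Giemsa might merge packed nuclei, any claim about the last division must await envelope imaging. My table will have separate columns for Hoechst foci and Giemsa nuclei.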